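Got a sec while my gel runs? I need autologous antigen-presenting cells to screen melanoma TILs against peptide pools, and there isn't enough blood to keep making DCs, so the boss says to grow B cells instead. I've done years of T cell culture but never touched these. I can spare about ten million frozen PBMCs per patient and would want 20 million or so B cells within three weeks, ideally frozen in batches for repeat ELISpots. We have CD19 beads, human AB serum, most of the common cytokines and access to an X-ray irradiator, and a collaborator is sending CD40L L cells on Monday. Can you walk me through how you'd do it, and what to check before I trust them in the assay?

I'd grow them on the L cells with IL-4. Expect 0.3 to 1 million B cells per patient, making 20 million in three weeks realistic for most. Bank and mycoplasma-test the feeders first, and practise on a healthy donor.

Irradiate feeders at about 75 to 100 Gy and plate 200,000 to 400,000 per six-well well overnight. Add CD19-selected cells at roughly 250,000/mL in IMDM with 10% AB serum and 10 ng/mL IL-4, without selection drugs. Every three or four days, gently pipette off the clusters and reseed on fresh feeders. If growth lags, try 20 ng/mL IL-21, though prolonged exposure encourages plasmablasts. Check CD3 weekly, and repurify or add cyclosporin A at about 0.6 µg/mL if T cells appear, washing it out before assays.

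Rest them off feeders overnight, then freeze 2 to 5 million per vial in 90% serum with 10% DMSO. On a test thaw, look for over 80% viability, over 90% CD19 purity, under 1% T cells, and high CD80, CD86 and HLA classes I and II.

For ELISpots, start with 50,000 to 100,000 peptide-pulsed B cells per well. Confirm presentation using a CEF pool and autologous T cells, so freeze your CD19-negative fraction. Include B cells alone and TILs with DMSO-pulsed B cells. For poor growers, EBV lines are a fallback, but take longer and can stimulate EBV-specific TILs.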